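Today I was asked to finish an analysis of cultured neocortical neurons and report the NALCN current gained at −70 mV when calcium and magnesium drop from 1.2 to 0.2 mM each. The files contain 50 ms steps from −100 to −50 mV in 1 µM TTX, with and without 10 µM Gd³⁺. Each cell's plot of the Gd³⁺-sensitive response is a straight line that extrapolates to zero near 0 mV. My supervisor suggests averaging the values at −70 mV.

A hasty average would understate NALCN if something were cancelling it at rest. That can happen in neocortical neurons when low divalents also recruit a voltage-dependent outward current that Gd³⁺ blocks. The difference current then reverses far below 0 mV, and I would have to estimate NALCN near −100 mV and scale by driving force.

These plots, though, are straight through −50 mV and point to 0 mV, where NALCN should reverse. An appreciable outward component would bend them or drag the intercept negative. My supervisor's approach is right, and I'll proceed as follows.

1. I'll confirm that each cell has stable recordings in all four solutions and that leak subtraction was off, since it would remove the current I want. TTX already takes care of sodium window current.
2. I'll average the final 5 ms of the −70 mV sweep in each solution.
3. I'll subtract the normal-divalent current from the low-divalent current, and do the same for the pair recorded in Gd³⁺.
4. I'll take the second difference away from the first, giving D(−70) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)]. A negative value means the cell gained inward current.
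5. I'll report the individual values, their mean and a confidence interval, with the current–voltage plots to show why a direct reading is adequate.

Extrapolating from −100 mV would add nothing here. On these lines, 0.7 × D(−100) simply returns the value already measured at rest.

The usual limit on pharmacology still applies. Gd³⁺ blocks other channels too, so I'll describe the result as a Gd³⁺-sensitive gain consistent with NALCN, and note that a firm assignment would take knockout or knockdown. I can calculate the requested average from the files I have.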